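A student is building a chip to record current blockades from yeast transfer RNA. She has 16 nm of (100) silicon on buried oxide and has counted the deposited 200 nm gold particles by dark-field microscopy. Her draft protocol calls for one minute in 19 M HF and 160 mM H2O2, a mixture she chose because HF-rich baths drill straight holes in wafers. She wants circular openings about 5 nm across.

**1. What shape is her protocol likely to produce?**

She risks slits narrower than 10 nm and as long as several micrometers. The oxide probably halts downward etching while plentiful oxidant keeps the gold moving laterally. Being HF-rich does not prevent this in so thin a film.

**2. Which change matters most?**

She should cut the peroxide to roughly 20 mM without weakening the HF. Fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume achieves this. After covering exposed backside oxide, she etches under a 10–20 µL drop for about a minute, using full HF precautions because skin contact can be fatal. Her particles can stay, since those exceeding 1.1 times the film thickness detach in this bath and leave 4–5 nm pores.

**3. How will she know it worked?**

The recipe has only qualitative support, so she needs a test chip. She should search SEM fields several micrometers wide, confirm that the oxide undercuts are circular, and measure diameters by TEM. If she finds slits, she halves the peroxide at unchanged HF and repeats.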